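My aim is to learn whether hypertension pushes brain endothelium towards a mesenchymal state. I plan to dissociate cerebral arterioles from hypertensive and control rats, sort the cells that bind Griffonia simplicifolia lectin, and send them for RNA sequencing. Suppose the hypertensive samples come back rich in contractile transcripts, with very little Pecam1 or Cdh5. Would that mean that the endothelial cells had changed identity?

I can only claim a change of identity if I collected endothelium to begin with. With rat brain arterioles, Liberase TM and trypsin digestion, and an EDTA staining buffer, this lectin picks out smooth muscle and misses CD31-positive endothelium. My imagined profile could simply be that of ordinary smooth muscle. Similar contractile expression in the controls would point the same way.

The staining pattern varies between labs, so I need to see mine before paying for libraries. I'll put lectin and anti-CD31 on the same aliquot from each group, run single-stain controls, gate live singlets, and exclude CD11b-positive microglia and macrophages in a separate channel.

If the lectin and CD31 populations fall apart, especially in healthy controls, the lectin cells are probably smooth muscle. I'll label them presumptive until qRT-PCR for Acta2 and Myh11 on sorted control cells confirms it.

I won't interpret a lectin-only sort as evidence of a transition. The endothelial libraries will come from CD31-positive, CD11b-negative cells, and I'll look for mesenchymal changes within those.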